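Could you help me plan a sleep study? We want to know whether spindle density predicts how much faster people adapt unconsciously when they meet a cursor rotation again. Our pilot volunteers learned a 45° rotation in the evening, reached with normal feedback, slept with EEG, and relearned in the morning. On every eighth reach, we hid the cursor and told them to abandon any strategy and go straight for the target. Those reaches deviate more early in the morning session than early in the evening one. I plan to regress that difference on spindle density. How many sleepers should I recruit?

Replace that score before calculating a sample size. People sometimes fail to abandon a strategy for a single reach, so

Δprobe ≈ Δimplicit + λ × Δaim,

where λ is the fraction of aiming retained. In the morning, volunteers recall their strategy quickly. If early aiming rises by 20° and 15% persists, your score gains 3° without any implicit improvement. A spindle correlation could then reflect memory for the strategy. This leakage is inferred from disagreement between methods, so check it by piloting a clamped version alongside your task.

1. Remove the switching. Clamp the cursor 15° off target, explain that its direction is independent of the hand, and have people ignore it and reach straight for 80–100 four-target cycles per session. If you need strategies, collect aim reports before every reach in both sessions and subtract them from hand angle.

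2. Finish each exposure with ten no-feedback cycles aimed at the target. Equalize the preceding pauses, since a minute costs about a quarter of the adaptation.

3. Wash out completely, because leftovers resemble savings. Reverse the clamp until median hand angle stays within 5° of the target for six cycles, then give at least thirty normal-feedback cycles. After an ordinary rotation, give at least as many normal cycles as learning cycles. Check for rebound after one-minute breaks.

4. Add a group whose first exposure comes in the morning, after matched normal-feedback practice. That feedback itself can suppress adaptation by a few degrees, so judge weaker relearning against this group.

5. Prespecify cycles 3–7 and the last ten, use two-sided tests, and compare whole curves by cluster permutation. Under the clamp, confirm steady reaction times, aftereffects near late-learning levels, and no reported re-aiming.

Then size the spindle study using the new score's reliability and the smallest correlation you care about. Early differences are less certain than aftereffect differences and will need more sleepers.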